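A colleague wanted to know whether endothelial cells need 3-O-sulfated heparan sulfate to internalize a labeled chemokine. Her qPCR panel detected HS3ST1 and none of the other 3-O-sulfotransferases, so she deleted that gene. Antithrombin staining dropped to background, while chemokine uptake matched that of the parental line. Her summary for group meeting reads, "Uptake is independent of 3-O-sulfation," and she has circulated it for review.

Change the summary to "Uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate; other 3-O-sulfated structures remain untested." Her two controls can overlook the same material. Antithrombin sees only certain motifs, and a transcript can escape detection while the enzyme's products are present. Most of the 3-O-sulfation could still be there. Evidence on how often this happens is thin, so she should measure it in her line.

She should treat about four million cells per genotype with protease, add a carbon-13 recovery standard, purify the chains by anion exchange, and desalt. Next come labeled 3-O-sulfated standards covering several motifs, digestion with heparin lyases I and II, and labeled disaccharide standards. After 2-aminoacridone derivatization, LC-MS/MS must cover tetrasaccharides as well as disaccharides, because many 3-O-sulfated sites resist complete digestion. Each amount equals the native-to-standard peak area ratio times the amount of standard.

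After checking recovery and other sulfation, she can compare each species and the sum between genotypes. Only structures that disappeared can be called dispensable for chemokine uptake.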